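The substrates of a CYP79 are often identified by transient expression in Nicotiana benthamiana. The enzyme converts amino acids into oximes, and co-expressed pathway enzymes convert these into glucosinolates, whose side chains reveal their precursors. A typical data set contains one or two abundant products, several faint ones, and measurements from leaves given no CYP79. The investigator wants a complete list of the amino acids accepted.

A list drawn up quickly by subtracting the control can omit real minor substrates. The host's own production may vanish when an active CYP79 is added, so a signal no larger than the control's can belong entirely to the enzyme. Regard such a signal as unresolved. Present uncorrected amounts alongside two matched controls, one lacking a CYP79 and one containing an active CYP79 of different specificity. Suppression has been little studied, and a drop in the second control reveals it in your system. Always name the downstream genes, because another set may give another profile.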